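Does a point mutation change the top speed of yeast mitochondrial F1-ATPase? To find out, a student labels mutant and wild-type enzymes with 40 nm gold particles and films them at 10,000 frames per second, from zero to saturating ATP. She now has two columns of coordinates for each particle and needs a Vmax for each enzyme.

Each position combines circular motion with error: x + iy = a exp(2πiνt) + noise. The radius a governs whether a ring is visible, but she wants the frequency ν. Demanding rings can discard most motors and retain slower ones, perhaps unequally for the two enzymes. Uniformly reduced speeds still fit the same Km, hiding the error. Counting turns in small orbits fails too, since spurious center crossings erase revolutions.

Fourier transformation separates the terms. The circle contributes only forward power, F, whereas noise contributes equally, on average, to F and reverse power, R. Hence F − R peaks at ν even without a visible ring.

It follows that sum(F − R)/sum(F + R) identifies rotors. Sum from the lesser of 10 Hz or 5% of typical speed to 5,000 Hz. For each particle's longest stretch above one-third of maximum speed, fit a Gaussian to F − R and take its center as ν.

Begin with minimum scores of 0.15 overall and 0.2 while spinning, and a Gaussian containing at least 80% of the difference area. Tighten until zero-ATP particles almost never qualify, then fit each enzyme's mean speeds against concentration.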